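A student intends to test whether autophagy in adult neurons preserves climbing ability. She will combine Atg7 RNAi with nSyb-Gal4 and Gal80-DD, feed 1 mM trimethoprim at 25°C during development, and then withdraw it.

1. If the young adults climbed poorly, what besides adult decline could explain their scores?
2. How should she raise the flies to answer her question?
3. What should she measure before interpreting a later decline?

1. Poor early scores can arise from developmental knockdown, because nSyb-Gal4 is only partly repressed at 25°C. Vps13D RNAi flies raised this way emerge already impaired.

2. She should use 1 mM trimethoprim at 18°C until eclosion, which greatly tightens repression, then switch to plain food at 25°C.

3. She should compare day-1 climbing and pre-induction Ref(2)p, an autophagy marker, with a control RNAi, since climbing alone misses faint leak. She should call defects already present developmental, and those appearing only afterward adult-onset.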